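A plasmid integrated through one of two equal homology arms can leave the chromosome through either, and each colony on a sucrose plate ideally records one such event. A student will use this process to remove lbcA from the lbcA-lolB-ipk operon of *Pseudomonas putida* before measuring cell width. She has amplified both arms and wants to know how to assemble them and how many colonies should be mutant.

Place aacC1 between the arms, facing lolB, with its promoter and no terminator, and never excise it. Crossovers produce mutant and wild type equally. If mutants have relative survival s, their unselected share is s/(1 + s), ideally half. Survival requires LolB and Ipk, whose expression even an in-frame deletion can cripple. As s approaches zero, screening more colonies becomes futile. A forward promoter may restore s, which would explain why this *P. aeruginosa* locus tolerates only the forward cassette. Both that mechanism and its transfer are unproven, so measure downstream transcripts.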